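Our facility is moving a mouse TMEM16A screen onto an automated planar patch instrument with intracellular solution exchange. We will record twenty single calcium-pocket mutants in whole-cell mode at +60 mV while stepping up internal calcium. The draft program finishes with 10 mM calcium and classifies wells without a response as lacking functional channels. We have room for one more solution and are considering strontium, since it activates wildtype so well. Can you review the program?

Give the spare position to cadmium. A damaged pocket can defeat both calcium and strontium at 10 mM, so your program could reject cells full of working channels. Choose the control by how little the mutations affect it, which wildtype potency cannot tell you. Cadmium is three orders of magnitude weaker than calcium on wildtype, yet generally keeps working at millimolar levels in these mutants, with or without a substituted cysteine.

1. Load 10 mM CdCl₂, 140 mM NaCl and 10 mM HEPES, pH 7.2, as an internal solution. Flush out chelators and any fluoride beforehand.
2. Titrate 10 µM to 10 mM on wildtype and your weakest mutants. The evidence comes from excised patches, so use this pilot to confirm delivery in your instrument.
3. Schedule cadmium after all calcium steps, follow it with a wash, and include untransfected wells.
4. Classify wells with a reversible, transfection-dependent response to cadmium alone as functional but calcium-impaired. Leave wells that respond to neither unclassified.

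Avoid treating the cadmium step as full activation, because some mutants will not saturate.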